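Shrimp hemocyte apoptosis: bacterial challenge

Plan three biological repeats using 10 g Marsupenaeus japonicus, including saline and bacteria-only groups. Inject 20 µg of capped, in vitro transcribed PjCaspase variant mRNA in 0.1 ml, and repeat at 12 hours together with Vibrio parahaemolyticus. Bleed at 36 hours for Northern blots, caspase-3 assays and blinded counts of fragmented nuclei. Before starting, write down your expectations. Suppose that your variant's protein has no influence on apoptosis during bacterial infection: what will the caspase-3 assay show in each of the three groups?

Your bleed comes 24 hours after the Vibrio injection, when infection should have raised hemocyte apoptosis and caspase-3-like activity. If the variant protein has no influence, any further difference in the mRNA group would have to come from something else you injected.

If you reached a wrong conclusion with well-behaved controls, I would look first at the RNA itself, because neither comparison group receives any. In vitro transcription produces some double-stranded by-product, which in shrimp can stimulate innate responses or silence the matching endogenous gene. Your Northern blot might miss such silencing if injected RNA overlaps the native band. However, at a rough 0.1–1% contamination, your 40 µg contains 0.04–0.4 µg of duplex, compared with the tens of micrograms normally used for knockdown in a shrimp this size. Some effect is possible, but it would have to rival the response to a live bacterial challenge to alter the pattern. That seems unlikely, especially as much of the naked single-stranded RNA will be degraded before you bleed.

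I would also consider whether the translated variant could cleave the assay peptide without causing apoptosis. That requires enough active enzyme with the right substrate preference to compete with the infection-activated effector caspases a day after the last dose. It is unlikely to dominate, and you would notice extra activity without extra fragmented nuclei.

Write down low, basal activity for saline, clearly raised activity for bacteria alone, and about the same raised activity for variant mRNA plus bacteria. The nuclear counts should follow that pattern, even if the Northern blot shows more PjCaspase RNA in the injected group. If the two infected groups do differ, test an untranslatable version of the same RNA before attributing the difference to the protein.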